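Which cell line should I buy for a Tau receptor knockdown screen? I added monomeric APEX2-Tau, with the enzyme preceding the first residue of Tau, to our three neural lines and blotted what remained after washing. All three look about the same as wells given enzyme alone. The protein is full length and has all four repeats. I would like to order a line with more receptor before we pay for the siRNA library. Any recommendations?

Hold the order, because your present lines may bind Tau perfectly well. APEX2 is about 27 kDa, and placing it at Tau's N-terminus can abolish surface binding even with the heparin-binding repeats intact. It probably covers a membrane-binding region at that end. Masking has not been shown directly, and the effect has not been surveyed across lines, so check it in yours.

Purify Tau with APEX2 at the C-terminus. Titrate it beside your current fusion and free APEX2 at matched molar doses on either side of 200 nM. Incubate for 30 minutes at 4 °C without serum, wash cold, and blot the lysates next to the inputs. Subtract the free enzyme signal from each fusion's signal at every dose.

If only the new fusion climbs, suspect the old tag position, and use the new reagent to choose your screening line. If neither climbs, try untagged Tau before rejecting any line. A screen run with a ligand that cannot bind would leave the knockdowns no signal to reduce.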